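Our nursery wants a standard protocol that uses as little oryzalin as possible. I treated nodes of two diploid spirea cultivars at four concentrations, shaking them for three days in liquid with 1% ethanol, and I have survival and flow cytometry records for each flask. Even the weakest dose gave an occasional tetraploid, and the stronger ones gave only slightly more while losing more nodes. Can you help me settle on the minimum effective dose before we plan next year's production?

You cannot identify an effective dose until you know the yield at zero. Nodes shaken with solvent alone can give tetraploid and mixoploid shoots, despite the stable reputation of axillary buds. Your weakest dose may therefore be adding nothing. This background has been seen in very little material, so find out whether your cultivars have it.

1. Test untreated shoots of both stocks for existing mixoploidy.
2. Repeat the series with a concurrent zero dose for each cultivar. Keep the ethanol, shaking, exposure time and subculture schedule the same. This is the most important change.
3. Give the zero dose as many nodes as the others, allowing for losses. If n shoots contain no polyploids, the 95% upper limit is about 3/n, so you need around 60 to exclude 5%. Resolving small differences takes more.
4. Analyse one shoot from each surviving node by flow cytometry, including all the zero-dose survivors. Record tetraploids, mixoploids and octoploids in separate columns.
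5. Divide tetraploids by nodes started, and also by survivors. At each dose, subtract the cultivar's zero-dose yield, calculate a confidence interval for the difference, and use Fisher's exact test. Do the same for deaths, because shaking alone can cause heavy, uneven losses.
6. Choose the lowest dose whose excess is both convincing and large enough for production. A rising response supports a drug effect, and a plateau far above the control may be saturation. A flat line near the control establishes no effective dose.

If the net yields are poor, pilot continuous exposure on solid medium, which needs no shaking and only about 0.04% solvent. Ten weeks on 5 µM trifluralin is one starting point, and two days in 250 µM oryzalin is a liquid alternative. Both settings come from a single genus, so give each its own control and adopt whichever exceeds it most.

Meanwhile, keep the stable tetraploids you already have. Their breeding value does not depend on what doubled them.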